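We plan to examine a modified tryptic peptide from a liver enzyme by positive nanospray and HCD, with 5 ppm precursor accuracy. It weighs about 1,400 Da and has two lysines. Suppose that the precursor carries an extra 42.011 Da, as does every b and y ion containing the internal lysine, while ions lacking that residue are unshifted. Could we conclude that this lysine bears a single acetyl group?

Trimethylation is the obvious rival, but it is 0.036 Da heavier, about 26 ppm here, which your accuracy excludes.

You are also reading a modification from pieces made by collision, and that misleads when the modification falls off more readily than the backbone breaks. Chondroitin sulfate glycopeptides behave this way. HCD strips their sulfates, whereas gentle positive nanospray appears to leave most in place, probably because it imparts less energy. Their sulfates must therefore be counted on the precursor.

Such undercounting needs a fragile attachment, and yours has none. An acetyl group joins lysine through a stable amide bond and ordinarily stays on b and y ions. So yes, the pattern would support one acetyl group on that lysine. Search it as a standard variable modification of 42.0106 Da, and assign the site from the flanking fragments as usual.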